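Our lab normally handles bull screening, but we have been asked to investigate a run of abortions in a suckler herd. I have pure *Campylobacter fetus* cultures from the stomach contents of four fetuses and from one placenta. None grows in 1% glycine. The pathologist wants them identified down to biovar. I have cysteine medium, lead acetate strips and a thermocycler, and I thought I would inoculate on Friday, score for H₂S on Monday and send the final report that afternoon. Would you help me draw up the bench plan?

Allow until Wednesday, because Monday can settle only the positives. Around one in five biovar intermedius isolates still gives a white strip at 72 hours, and your schedule would report those as biovar venerealis. Healthy growth does not rule this out.

1. Confirm subspecies *venerealis* by PCR, requiring nahE together with ISCfe1. Glycine tolerance can misclassify either subspecies, and subspecies *fetus*, which also causes abortions, usually produces H₂S. Choose primers for the ISC2 region, or use them to retest any isolate that is nahE-positive but ISCfe1-negative with older primers. Report the infection as soon as it is confirmed, since both biovars cause the disease.
2. On Friday, set up the cysteine tubes with their strips in a sealed container, under microaerobic conditions at 37 °C. Add an uninoculated tube to help reveal contamination, which could pass for a late reaction, and ideally a known strain of each biovar.
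3. On Monday, record blackened strips as intermedius. List the others as pending and continue incubating them under the same conditions.
4. On Wednesday, at five days, look again. This is the step that matters most, as the majority of slow producers will now have blackened their strips. They are intermedius too.
5. Run the published L-cysteine transporter PCR on anything still negative. A 714 bp band means intermedius, while a 310 bp band reflects the partial deletion in biovar venerealis. A complete transporter does not guarantee detectable gas, so if a white strip comes with the larger band, report both and favour intermedius.
6. State the method and incubation time for each isolate. If you cannot run the transporter PCR, word Wednesday's negatives as presumptive biovar venerealis.

If the Monday deadline is firm, use the transporter PCR in place of the wait. The evidence for five days is thin and does not cover other media or longer incubation, so keep both readings and compare them with your PCR results.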